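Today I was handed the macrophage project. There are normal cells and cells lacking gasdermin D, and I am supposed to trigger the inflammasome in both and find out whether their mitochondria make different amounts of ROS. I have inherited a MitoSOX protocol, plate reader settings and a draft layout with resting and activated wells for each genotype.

First I need to duplicate that layout with 5 mM glycine, starting an hour before activation and keeping it in every solution afterward. Otherwise my normal cells will rupture, and a few bright cells could read the same as many dim knockouts. Reading earlier might miss the response altogether. Glycine lets the pores I'm studying work while keeping cells from bursting, so hidden ROS can show. I'll trust the comparison only once supernatant lactate dehydrogenase release is similar between genotypes under glycine. SYTOX can't tell me that, since it enters through pores.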